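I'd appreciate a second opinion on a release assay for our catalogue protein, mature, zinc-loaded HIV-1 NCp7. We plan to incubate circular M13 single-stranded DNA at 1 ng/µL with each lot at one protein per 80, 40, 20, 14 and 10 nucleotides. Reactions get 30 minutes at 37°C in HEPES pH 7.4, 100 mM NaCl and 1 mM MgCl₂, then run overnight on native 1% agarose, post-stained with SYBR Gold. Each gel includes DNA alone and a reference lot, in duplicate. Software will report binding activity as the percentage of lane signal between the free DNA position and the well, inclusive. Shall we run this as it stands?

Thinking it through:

At 1 ng/µL you have about 3 µM nucleotides, so the titration runs from roughly 40 to 300 nM protein. That should give appreciable binding in 100 mM NaCl with so little magnesium. Zinc loss is a small worry in a reaction without chelator, and post-staining keeps the dye from disturbing the complexes before they separate.

The scoring assumes that bound DNA runs more slowly, so I need to consider what NCp7 does to a large, floppy circle. It adds mass and neutralizes charge, both of which retard migration. But it is also a nucleic acid chaperone and condensing agent, which draws distant parts of a strand together. M13 is over seven thousand nucleotides long, and its passage through agarose depends strongly on coil size. A protein of only 55 residues could shrink that coil enough to outweigh the charge it masks.

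Which effect wins should depend on loading. NCp7 covers roughly six to eight nucleotides, and the large aggregates that stay in wells are favoured around saturation. Your series stops at one per ten, with dilute DNA, which favours individual circles folding up on themselves. I therefore expect much of your titration to run ahead of free DNA, outside the scoring window. A good lot could score poorly, and the reference would share the error. Worse, if "inclusive" counts the free band itself, dead protein would score nearly 100%.

I wouldn't run it as it stands. I'm fairly confident about the faster migration, though less sure where it gives way to aggregation. Run one reference titration extended to about one protein per three nucleotides, profiling the whole lane, including the region below free DNA. Then base release on the change in band mobility with dose relative to the reference, scoring material in the well separately.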